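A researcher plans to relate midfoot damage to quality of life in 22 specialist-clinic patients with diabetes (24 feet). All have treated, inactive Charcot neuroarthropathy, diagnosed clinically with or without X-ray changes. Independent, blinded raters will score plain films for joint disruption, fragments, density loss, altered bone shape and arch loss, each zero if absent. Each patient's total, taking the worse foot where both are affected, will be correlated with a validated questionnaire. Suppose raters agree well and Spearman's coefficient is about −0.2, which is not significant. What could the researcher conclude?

My first question is whether the score can spread these patients out. Diagnosis did not require X-ray changes, so a foot treated early could have healed looking normal and score zero. If most did, the ties would leave little to correlate. But these are specialist-clinic patients whose disease has run its course, and Charcot is often recognized only after structural damage has begun. Altered bone shape, joint disruption and arch loss persist after inflammation settles, and any one of the five features lifts a foot off zero. Even if a quarter of patients tied at zero, the ranking would retain nearly all its variance. It would take something like half or more to weaken the correlation appreciably. That seems unlikely here, and the score distribution will show it directly.

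Next I consider precision. Taking the worse foot gives 22 independent observations, and good agreement makes rater noise an unlikely explanation for a weak result. Still, a coefficient of −0.2 in 22 people has a rough 95% confidence interval of −0.6 to +0.25, and it would have needed a magnitude of about 0.43 to reach significance. A moderate relationship could easily go undetected.

I also find a weak relationship believable in itself. Quality of life in these patients depends on ulcers, neuropathy, footwear, mobility and other diabetic complications, so the appearance of the bones is only one contributor.

I would conclude that this sample showed no clear association between radiographic midfoot damage and quality of life. Assuming higher questionnaire scores mean better health, the estimate leans weakly toward worse quality of life with more damage. A very strong relationship is unlikely, but both no relationship and a clinically meaningful moderate one remain compatible with the data. The researcher should report the coefficient with its interval and a scatterplot, without claiming that damage has no bearing on quality of life.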